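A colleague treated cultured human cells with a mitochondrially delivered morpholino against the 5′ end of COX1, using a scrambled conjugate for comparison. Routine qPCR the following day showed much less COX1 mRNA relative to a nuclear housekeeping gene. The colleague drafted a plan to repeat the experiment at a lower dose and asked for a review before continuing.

Most people would likewise reduce the dose until the RNA recovered, reasoning that a non-cleaving reagent must be causing toxicity. That risks titrating away the silencing itself. An effective COX1 blocker can bring a rapid, large loss of its transcript in cells, although it does not in isolated mitochondria.

The repeat should first establish selectivity. Calculate 2^(−ΔΔCt) against several untargeted mitochondrial RNAs as well as the housekeeping gene, within 48 hours, and measure mitochondrial DNA. Loss against both references with stable DNA argues against general damage. Choose the dose by labeling newly synthesized proteins under emetine. Also add a morpholino that binds roughly 200 nucleotides in, and confirm that it preserves translation and RNA, because the scrambled control never binds the message.

The write-up should present impaired translation as a proposed cause. Ribosome inhibitors decrease this mRNA in some labs and increase it or leave it alone in others, without a known explanation. The response therefore needs checking in these cells, and again for every new target, since transcripts behave differently.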